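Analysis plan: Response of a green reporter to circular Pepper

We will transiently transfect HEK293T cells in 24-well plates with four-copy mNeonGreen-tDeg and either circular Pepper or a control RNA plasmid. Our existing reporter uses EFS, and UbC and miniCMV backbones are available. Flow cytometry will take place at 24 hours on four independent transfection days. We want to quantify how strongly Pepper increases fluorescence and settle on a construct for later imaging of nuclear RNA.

Rationale. We will fix reporter expression before any imaging. Darkness without Pepper requires degradation to keep up with synthesis, and EFS can exceed that limit despite being weaker than CMV. Too little expression sacrifices signal. For planning, we anticipate activation near tenfold with UbC, sixfold with miniCMV and twofold, over a bright control, with EFS. Evidence for these values is limited, and degradation overload has only been inferred.

1. Promoter comparison. UbC will be the lead candidate. All three promoters will be run with and without Pepper, holding aptamer expression comparable and total DNA constant. Untransfected cells will define autofluorescence. Any reduced EFS dose will be evaluated as a separate condition.

2. Primary outcome. Using identical gates and detector settings, we will calculate activation for each day as mean fluorescence with Pepper divided by mean fluorescence without it. We will report both means and the ratio without autofluorescence subtraction. Subtracted ratios, which run higher, will be labelled separately.

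3. Selection. A construct qualifies if its Pepper-free cells lie close to untransfected cells and its Pepper-positive cells are bright enough to image. We will select the qualifying construct with the highest activation. Brightness alone will not decide.

4. Degron check. Each construct will be compared with an untagged reporter under the same promoter. We expect effective degradation to reduce fluorescence by about 90%, and MG132 to restore part of it.

5. Bright controls. If a verified construct glows without Pepper, we will suspect overexpression, compare reporter transcripts by qRT-PCR and move to a weaker promoter.

6. Weak signal. We will increase brightness per molecule with a twelve-unit split-GFP design while retaining low expression.

7. Transfer to imaging. We will add an N-terminal nuclear localization signal and confirm switching. Changing the readout time, cell type or fluorescent protein copy number, or moving to stable integration, will trigger a fresh promoter comparison.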